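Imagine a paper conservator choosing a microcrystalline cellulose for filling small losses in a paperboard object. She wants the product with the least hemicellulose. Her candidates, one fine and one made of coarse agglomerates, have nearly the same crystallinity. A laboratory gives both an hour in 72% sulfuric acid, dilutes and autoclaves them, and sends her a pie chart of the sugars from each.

Those charts could make her reject the coarse product unfairly. Such grades may hydrolyse incompletely despite similar crystallinity, and missing glucose enlarges every other slice. She should request ball-milling, drying and four hours of swelling at room temperature, with results based on weighed mass. For a resistant powder, that should recover considerably more glucose and spare xylose and mannose, although several percent may stay unaccounted for and should be reported. The timing is provisional, so have the laboratory run both durations, watching for glucose gained and any xylose lost.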